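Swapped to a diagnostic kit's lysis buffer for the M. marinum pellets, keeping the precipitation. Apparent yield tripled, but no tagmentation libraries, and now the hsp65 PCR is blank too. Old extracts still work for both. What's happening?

Most likely, something in the new buffer is co-precipitating, inflating the reading and inhibiting both reactions. Guanidine, detergent and carrier RNA are worth looking for on the ingredient list, with carrier explaining only the yield. If it's Xpert sample buffer, stop using it. It can give just this pattern with TB cultures, and repurifying is unlikely to help.

1. Run hsp65 on new extract, neat and at 1:10 and 1:100, and on old extract spiked with new. Rescue by dilution or a failed spike shows inhibition. Try a 1.8× bead clean-up with two 80% ethanol washes.
2. If the spike amplifies but the dilutions don't, suspect DNA damage or poor lysis or recovery. Compare Qubit dsDNA with absorbance, and process a buffer-only blank.
3. If clean-up restores PCR, try one or two libraries. Alkalinity alone doesn't predict failure, since purified GenoLyse extracts can tagment well.

For the next pellets, I'd return to your old buffer, adding bead beating if you need more yield.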